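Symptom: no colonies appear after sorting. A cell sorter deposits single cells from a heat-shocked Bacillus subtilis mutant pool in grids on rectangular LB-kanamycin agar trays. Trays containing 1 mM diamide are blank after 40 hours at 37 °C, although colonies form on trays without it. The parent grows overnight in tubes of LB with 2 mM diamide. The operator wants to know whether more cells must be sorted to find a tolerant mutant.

**Likely cause.** The trays contain too much diamide. Colony formation can fail at a fifth of a dose that only delays broth growth. Cells in a tube probably clear the compound together through reactions with their thiols, but a sorted cell faces a continuing supply from the surrounding agar. Sorting more cells onto 1 mM trays is unlikely to help.

**Remedy.**

1. Prepare fresh trays at 0, 50, 100, 200, 300 and 400 µM, limiting exposure to heat and light.
2. Sort with the intended heat shock, antibiotic and grid spacing, using enough positions to detect uncommon survivors.
3. Select the concentration that suppresses most positions but leaves distinct colonies at 40 hours, without weak growth beside them. Look near 200 µM, remembering that half may be permissive and double may stop everything.
4. If only the control grows, go lower. Prolonged incubation risks spontaneous mutants.
5. Retest every isolate against the parent in 2 mM broth at matched inocula.

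**Caution.** These starting doses come from spread plates of one strain. Sorting changes cell density, so rely on your own series.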